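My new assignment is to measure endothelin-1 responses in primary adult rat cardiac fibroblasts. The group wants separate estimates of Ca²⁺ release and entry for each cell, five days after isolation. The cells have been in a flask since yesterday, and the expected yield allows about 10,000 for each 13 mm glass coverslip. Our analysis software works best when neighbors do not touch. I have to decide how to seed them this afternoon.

Spreading them would suit the software but give only about 75 cells/mm². Adult mouse cardiac fibroblasts kept that sparse turn myofibroblast-like, with weaker angiotensin II-evoked release and sometimes no entry. I will aim above 300 cells/mm² by placing 10,000 cells in a 10 µL drop, at most 6 mm wide, on dry glass. After 1–2 humidified hours I will top up, and later image the patch's center. That target may not transfer to rats or endothelin-1, so I will check responses and α-smooth muscle actin across several densities.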